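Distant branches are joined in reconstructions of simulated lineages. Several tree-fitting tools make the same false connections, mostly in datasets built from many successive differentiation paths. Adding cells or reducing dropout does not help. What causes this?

Most likely the simulated expression data do not follow the tree you specified. When different tools make the same mistake, and cleaner or larger samples do not help, those branches probably really are close in expression space.

There are three causes worth considering, likeliest first:

- Successive paths may not keep diverging. Splatter's paths mode applies fold changes from one waypoint to the next without ensuring that new branches move away from earlier ones. Endpoints and branchpoints can land near non-adjacent segments, and these short-circuits accumulate as forks are added. In a custom simulator, also check that each endpoint is generated from its parent's final means, rather than a common baseline.
- The simulator may be reusing too few genes. Over many paths, changes reverse or hit expression limits, so lineages converge. Add genes and give each branch its own persistent programme, perhaps 50 to 100 genes changing two- to fourfold.
- Shared preprocessing may be collapsing the branches. A large tree needs more dimensions than a small one. Try 50 to 100 principal components, retain more variable genes, and avoid fitting on a two-dimensional embedding.

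The quickest test needs no trajectory tool. Take the noise-free means at several points along each path, log-transform them, and plot their pairwise distances against distance along the true tree. Distances should keep rising, and pairs far apart on the tree but close in expression mark short-circuits. An immediate plateau, with deep endpoints no farther from the root than shallow ones, suggests resetting to baseline. A gradual plateau suggests gene reuse. If the falsely joined branches are well separated here but adjacent after reduction, preprocessing is responsible.

After any fix, check that a minimum spanning tree over those noise-free points recovers the intended topology before generating counts. If the simulator is hard to alter, build the means yourself and add negative binomial noise, or try PROSSTT or dyngen with the same check. The usable number of forks depends on your settings, so check each tree size and compare tools on those that stay well separated, since overlap hurts some tools far more than others. Do not score connections built into the data as tool failures, although the datasets can be kept as a labelled test of convergence.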